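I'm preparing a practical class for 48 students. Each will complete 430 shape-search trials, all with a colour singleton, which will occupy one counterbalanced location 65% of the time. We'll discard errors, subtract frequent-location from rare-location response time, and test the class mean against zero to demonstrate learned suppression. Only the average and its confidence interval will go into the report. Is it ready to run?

A difference score collected from people of varying distractibility does make me pause, because an incidental trait can decide who scores highest. In this task, those who suffer most capture have most to suppress. Anyone correlating the scores with another ability needs distractor-absent trials to adjust for that, and should see whether reliability holds up without bivariate outliers.

Those problems arise when you interpret differences between people, and your report will contain only a class mean. Every student is compared with themselves, and strong capture alone gives no advantage to a counterbalanced location. Group-level suppression is robust even when individual rankings are unstable.

Run it as written, with the distractor on every trial and your planned test. You should see faster average responses when it appears in its usual place.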